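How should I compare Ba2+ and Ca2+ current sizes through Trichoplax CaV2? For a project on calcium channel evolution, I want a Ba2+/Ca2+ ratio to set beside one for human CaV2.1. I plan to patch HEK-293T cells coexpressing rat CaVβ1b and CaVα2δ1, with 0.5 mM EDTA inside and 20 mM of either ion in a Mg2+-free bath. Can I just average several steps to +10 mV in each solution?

Most people would average those steps and, on seeing the Ba2+ peaks get smaller, wait longer or try to clear out leftover Ca2+. Neither a 60 s rest nor a Ba2+-only bath solves it. In your system, Trichoplax CaV2 holds steady in Ca2+ but drops with each pulse in Ba2+. Your average would depend on how many pulses you gave, and any current-voltage curve would be skewed too.

Keep the holding potential at -100 mV, space sweeps by 30 s, and go to -200 mV for 50 ms right before every test step, starting with the first. That stops the drop. Do it for both ions and both channels.

This affects your number. At +10 mV, the Trichoplax Ba2+ current starts at roughly four times the Ca2+ current without the prepulse, whereas with it you should expect a steady current only about one and a half times as large as in Ca2+. Which ratio reflects permeation isn't established. Base your evolutionary comparison on the matched recordings, and state the prepulse next to each ratio.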